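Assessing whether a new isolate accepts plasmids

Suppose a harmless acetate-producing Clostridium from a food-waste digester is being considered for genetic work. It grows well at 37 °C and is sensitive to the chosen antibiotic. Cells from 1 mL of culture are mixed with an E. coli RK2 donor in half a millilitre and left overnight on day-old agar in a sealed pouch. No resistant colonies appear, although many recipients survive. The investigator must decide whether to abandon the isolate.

Calling this isolate incapable of conjugation would confuse the organism's limits with those of the assay. At frequencies of a few per million or less, a small mating can easily yield nothing. Standing liquid can lower the frequency further, probably by keeping partners from settling into lasting contact.

A fairer test uses many cells and very little water. Age rich, antibiotic-free plates for a fortnight, or give them one to two days unsealed at 37 °C, since a quick surface drying is unlikely to suffice. Make them anaerobic. Concentrate about 40 mL each of young recipient culture and washed donor into a combined 100 µL. Spread this paste and incubate it anaerobically for 12–20 hours without the pouch, so that it dries completely. Then scrape up the cells and embed them in selective low-melting agarose.

These are working conditions for C. ljungdahlii, and their benefit elsewhere is uncertain. Compare transconjugants per recipient on fresh and dried agar at two volumes, with matched cell numbers and three replicates. If dry matings also fail, try another replicon before giving up.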